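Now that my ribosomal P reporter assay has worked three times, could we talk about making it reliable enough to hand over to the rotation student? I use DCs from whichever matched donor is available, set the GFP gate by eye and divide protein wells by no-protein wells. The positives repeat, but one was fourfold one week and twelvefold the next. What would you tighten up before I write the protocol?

Fix the DC source first, since donor variation is probably your biggest variable. Freeze single-use vials from one matched donor, bank early-passage reporters, and aliquot one antigen lot. Test replacement batches alongside the old ones.

Then replace the eyeballed gate with a rule, such as 1% GFP-positive in live reporters cultured alone, using saved cytometer settings. Report protein minus no-protein percentages, also expressed relative to a saturating peptide control. Ratios exaggerate variation: 24% is fourfold over 6% background but twelvefold over 2%. Reanalyzing your three runs will show how much was just arithmetic.

DCs may present their own ribosomal P, masking a genuine responder, so include no-protein wells with HLA blockade and isotype. Retest TCRs with high, blockable backgrounds on monocytes before calling them negative.

Specify cell numbers, timings and triplicates, with a known positive and an irrelevant TCR on every plate, and set pass limits for background and peptide response using those controls. Have the student run it once beside you before testing unknowns.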